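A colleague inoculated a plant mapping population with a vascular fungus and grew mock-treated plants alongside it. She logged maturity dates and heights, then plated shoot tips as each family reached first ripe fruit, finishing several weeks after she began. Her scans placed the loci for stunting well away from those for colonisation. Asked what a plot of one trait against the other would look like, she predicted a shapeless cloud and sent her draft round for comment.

The usual reasoning takes separate loci to mean uncorrelated traits, but it overlooks anything that both traits follow. These families differ in development time, and she should work through that route first.

She needs three values per family: days to maturity in mock plants (D), mean inoculated height over mean mock height (H), and the percentage of colonised tips (C). With a = r(H,D) and b = r(C,D), her starting prediction should be ab.

If slow families keep less height and also admit less fungus, as can happen in Verticillium-infected Arabidopsis, both terms are negative. Moderate values give a product of roughly +0.3. Her cloud would then tilt, with the best-looking families tending to be more colonised.

Next she should compute the partial correlation, [r(H,C) − ab] / √[(1 − a²)(1 − b²)], resampling families for an interval. This shows what timing leaves unexplained, although it cannot establish causation.

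The direction is not universal, so she should estimate both terms separately in each experiment before revising the draft.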